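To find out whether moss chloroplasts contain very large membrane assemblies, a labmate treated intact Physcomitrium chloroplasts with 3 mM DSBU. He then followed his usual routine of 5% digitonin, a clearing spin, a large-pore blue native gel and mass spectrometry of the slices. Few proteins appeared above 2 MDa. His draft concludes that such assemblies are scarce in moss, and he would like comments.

That conclusion probably mistakes failed extraction for biological scarcity. DSBU can leave chloroplasts resistant to digitonin, and switching to dodecyl maltoside is unlikely to rescue the largest species. He should repeat with 1 mM DSBU followed by 1% SDS, relying on the links to keep partners attached. The large-pore gel should be free of Coomassie, with 0.1% SDS in its cathode buffer. Because the evidence is limited to Arabidopsis, he should compare detergents in moss by summed iBAQ and cross-link counts above 2 MDa, including an SDS control without DSBU.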